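What else does a mutant lose? Starved Zymomonas bacteria make ATP after an acid pulse, and a strain lacking ATP synthase's catalytic part seems an ideal blank. For unknown reasons, however, it also makes ATP poorly by other routes. Subtracting its trace can give the synthase too much credit.

Likewise, a mutation used to stop the viral RNA-export protein Rev from associating with itself also disrupts its localization to the nucleus. Export fails even for RNAs that need little self-association. In both cases, two defects get counted as one.

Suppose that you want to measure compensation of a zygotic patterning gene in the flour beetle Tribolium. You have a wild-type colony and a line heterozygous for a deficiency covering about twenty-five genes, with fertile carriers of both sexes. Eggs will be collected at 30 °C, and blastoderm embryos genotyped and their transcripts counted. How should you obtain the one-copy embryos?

The other deleted genes are the possible second defect. In a mother they could alter the egg, much as the bacterial deletion alters general metabolism, and the resulting expression would be credited to compensation.

In Drosophila, deficiency mothers can raise zygotic snail expression until partial compensation looks complete, probably through such changes. In beetles this is only a suspicion, and the shift could go either way or be absent. Changing the carrier parent tests it without a new mutant.

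1. Check the deleted interval for genes with maternal functions.
2. Cross carrier males to wild-type females, and use mothers of that same genotype for two-copy controls.
3. Run the reciprocal cross alongside.
4. For each direction, calculate R, the mean one-copy signal over the mean two-copy signal. Bootstrap embryos for intervals on both ratios and their difference.
5. Report both, and estimate compensation as 2R − 1 from the carrier fathers.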